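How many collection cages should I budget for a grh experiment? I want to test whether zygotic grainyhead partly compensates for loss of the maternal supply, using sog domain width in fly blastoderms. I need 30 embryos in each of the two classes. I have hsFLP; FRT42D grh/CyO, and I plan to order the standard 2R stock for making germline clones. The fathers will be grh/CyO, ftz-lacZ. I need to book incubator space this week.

Make the clones over FRT42D ubi-GFP, and size your collections from a pilot. The standard 2R ovoD chromosome is lethal over grh alleles, probably because the transgene sits in grh, though that is an inference. Balanced parents should give one-sixth non-balancer daughters, but you would get essentially none, however many vials you set up.

1. Cross virgins from your stock to FRT42D ubi-GFP males.
2. Give the larvae one to two hours at 37°C on each of two consecutive days. Leave some vials unshocked.
3. Collect non-Curly virgins and cage them with your fathers, which must carry no GFP. Add a cage with wild-type fathers as a reference for maternal loss alone.
4. Calibrate your fluorescence scope with eggs from GFP and non-GFP stocks. Essentially all eggs from the unshocked mothers should glow.
5. Pick out the dark embryos by hand, then fix them. Only homozygous mutant clones produce eggs without GFP.
6. Measure the dark fraction, f, and the fraction recovered at the right stage, s. Nothing removes nonrecombinant germlines, so f will be small.

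The number to screen is your target divided by (f × s). Half the dark embryos from heterozygous fathers will be zygotic mutants, so your target is at least 60. If, for illustration, f were 0.05 and s were 0.4, you would screen 3,000. Divide by the yield per cage over your collection period, and add a margin.

Your comparison also depends on telling the classes apart. Without maternal grh, ftz-lacZ may go undetected, possibly because Grh supports ftz expression. Calling every stripeless embryo a zygotic null could inflate that class up to twofold and hide compensation. If well under half the dark embryos stain, validate another marker or report genotype as unknown.

Finally, multiplex probes, match stages closely and report the range of widths. Confirm with deficiency-carrying fathers and an independent allele in the mothers, since paternal tests cannot exclude linked maternal-effect mutations.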